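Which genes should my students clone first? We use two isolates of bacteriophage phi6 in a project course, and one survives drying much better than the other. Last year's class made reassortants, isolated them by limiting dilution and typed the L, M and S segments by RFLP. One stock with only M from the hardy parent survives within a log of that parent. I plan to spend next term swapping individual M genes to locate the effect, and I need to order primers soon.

Hold the primer order until you have sequenced that stock and retested fresh plaques from it. Every swap assumes that M is responsible, but a dilution well can receive more than one phage, and RFLP can miss a sizeable second population. Your survivors might carry the hardy parent's L or S, or a new mutation. In either case, the class could spend a term on the wrong genes.

1. Sequence L, M and S from the lysate that was dried, plus your own two parental lysates. Open the chromatograms and check the positions that distinguish the parents. Two peaks at several positions along a segment indicate a mixture, even if the other segments look pure.

2. Blend the parents in known ratios and genotype the blends to get a detection limit for each segment. Expect Sanger sequencing to lose minorities below roughly a fifth.

3. Work out how much hardy phage would explain the survival, using f = (observed − low)/(high − low). Enter the parents' surviving fractions as low and high, without taking logs, and use your stock's lower confidence bound as observed. You can set mixture aside only if f is comfortably above your limit. Being within a log is weak evidence, since a 20% hardy subpopulation lands about 0.7 log10 below the hardy parent. Any regrowth before the readout lets an even smaller share do it.

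4. Plaque-purify again, then genotype and dry several subclones separately. If they disagree, suspect a mixed lysate and see which segment the hardy ones share.

5. List every difference from the parents. Subclones can agree because they inherited the same mutation, so add reassortants from another cross and the reverse combination, with the fragile parent's M in the hardy background. Check shared variants against the parental reads, since separate crosses can inherit those too.

There is little evidence on how often this affects phi6 stocks, so yours may be fine. If survival follows M across verified clones, order the primers. For now, M is a candidate, with mixture and extra mutations still possible.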